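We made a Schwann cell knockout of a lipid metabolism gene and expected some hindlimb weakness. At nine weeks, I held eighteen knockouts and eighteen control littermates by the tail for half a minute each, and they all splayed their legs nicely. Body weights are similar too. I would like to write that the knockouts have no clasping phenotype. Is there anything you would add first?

I would watch them for much longer. With slight nerve damage, the legs can look normal through the second minute and come together only later, while most controls keep them apart for six. So far you can claim only "no clasping within 30 seconds".

1. Get approval for a single uninterrupted six-minute tail suspension. Film the underside of each mouse on a fixed support, and take down any distressed animal.
2. Code the videos and settle your landmarks beforehand. One workable, though unvalidated, choice is the heel-to-tail-base-to-heel angle every ten seconds, ignoring twists and climbs.
3. Average each mouse's angles for 1–2 minutes and for 4–5 minutes. Compare genotypes in both, making the later value primary, and subtract early from late to show narrowing.
4. Graph each minute, as timing is not established for your line, and confirm that controls mostly stay wide.

If the knockouts narrow, check rotarod performance and nerve conduction, because posture does not identify the cause. Otherwise, report no closure over six minutes, which still leaves neuropathy possible.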